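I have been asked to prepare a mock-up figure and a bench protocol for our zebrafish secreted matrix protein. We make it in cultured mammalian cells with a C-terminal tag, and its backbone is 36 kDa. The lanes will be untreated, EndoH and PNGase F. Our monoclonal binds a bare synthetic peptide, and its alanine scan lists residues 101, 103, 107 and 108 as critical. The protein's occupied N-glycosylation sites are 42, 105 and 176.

My first impulse is to draw a strong, tight PNGase F band. But 105 lies between the contacts, and the enzyme will change that asparagine to aspartate. Tolerating alanine there says little about tolerating a negative charge, and binding a bare peptide only tells me that sugar is unnecessary. I should prepare for a blank lane.

1. I will mark the sites against the entire epitope and its flanks. Sites 42 and 176 are remote, while 105 is inside.

2. In the mock-up, the PNGase F lane gets a dashed box at 36 kDa, captioned "protein present, may not be detected." It stays dashed until someone demonstrates binding after digestion.

3. I will draw EndoH separately. It leaves the asparagine carrying one sugar, so the signal may survive. Mixed glycans could smear from the untreated position almost to the backbone, whereas mainly complex ones would hardly move. I need to check what our producer line makes.

4. I will divide each digest among a Coomassie gel, the monoclonal blot and a tag blot. An enzyme-only lane is essential, because PNGase F runs near 35 kDa and I could easily mistake it for our protein.

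5. If the monoclonal shows nothing, I will read the controls. A stained product with a positive tag means that recognition was lost. Two blank blots send me to check transfer. If the stained product has gone too, I will suspect loss of the protein.

6. Should we need the cause, I will compare binding to two synthetic epitope peptides, one with asparagine at 105 and one with aspartate.

The evidence behind this caution is slim, and the charge explanation is plausible but unproven. Our antibody might even bind better after digestion. Until I know, I will not treat its intensity as a measure of protein amount.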